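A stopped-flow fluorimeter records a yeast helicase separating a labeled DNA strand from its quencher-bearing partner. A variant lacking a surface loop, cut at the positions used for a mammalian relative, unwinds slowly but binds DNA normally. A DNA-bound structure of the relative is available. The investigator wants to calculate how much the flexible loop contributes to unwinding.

A deletion removes everything between its endpoints, which may include both the flexible body and an ordered hinge residue that positions DNA. Let R be the enzyme needed for equal unwinding in a fixed time, relative to wild type. If the two losses act roughly independently, then

R(deletion) ≈ R(body) × R(hinge).

One measurement cannot determine two factors, so even a huge defect allows R(body) = 1. Normal binding does not help, because bound DNA can be mispositioned. Each factor needs its own construct.

Map both endpoints onto the structure and mark nearby DNA contacts. Estimate R(body) by deleting only the disordered interior, sparing those contacts. Check it by restoring just the suspect residue to the original deletion. Estimate R(hinge) by changing that residue to alanine in the intact helicase. Titrate each protein over about a thousandfold range.

If R is near one for the first two constructs and large for the third, the hinge explains the defect on this substrate. If hinge-sparing deletions remain impaired despite folding properly, the body probably contributes.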